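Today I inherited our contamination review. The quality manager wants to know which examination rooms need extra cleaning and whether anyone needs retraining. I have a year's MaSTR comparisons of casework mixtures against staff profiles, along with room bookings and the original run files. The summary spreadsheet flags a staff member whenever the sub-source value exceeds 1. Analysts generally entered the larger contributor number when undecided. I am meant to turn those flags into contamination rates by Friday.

My rates will only mean something if the flags reflect DNA that is really present. These appear to come from the Simple likelihood ratio (LR), which multiplies locus results without keeping a person in one contributor position. Wherever an analyst overcounted, I should expect uninvolved staff to exceed 1. I could end up blaming whichever room handles the most ambiguous mixtures.

I will check our version's definitions, then rebuild the spreadsheet from the Overall LR. Its "sub-sub-source" label sounds wrong, but its calculation fits my question. With N unrelated unknowns, it takes the product across loci for each position, sums those products and divides by N.

Next I will rerun flagged samples at every plausible count and mark conclusions that change. Little evidence exists on the size of this inflation, so I will also put many simulated non-contributors through the same models. A calibrated LR lets at most about 1/x of them reach x, which will help me choose a threshold for so many comparisons. Only then will I tally flags by room.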